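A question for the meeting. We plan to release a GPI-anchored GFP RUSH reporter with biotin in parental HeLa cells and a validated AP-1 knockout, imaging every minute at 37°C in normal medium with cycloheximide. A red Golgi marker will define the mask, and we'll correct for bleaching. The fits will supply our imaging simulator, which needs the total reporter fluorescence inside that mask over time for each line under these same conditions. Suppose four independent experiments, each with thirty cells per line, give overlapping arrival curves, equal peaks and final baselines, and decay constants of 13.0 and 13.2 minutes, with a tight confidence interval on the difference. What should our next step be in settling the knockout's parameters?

The simulator needs total reporter fluorescence inside the Golgi mask over time, in these two lines, under the conditions we are imaging. In the supposed result, arrival, peak and final baseline all agree, and the decay constants differ by 0.2 minutes, about one and a half percent, with a tight interval.

A decay constant from this assay is usually read as a Golgi export rate, which assumes that the mask contains only Golgi and that cargo leaves it for good. A GPI-anchored reporter strains that assumption. It reaches the plasma membrane above and below the mask, and it can return to nearby recycling endosomes. Losing AP-1 could conceivably change those contributions in ways that offset a change in export. That would matter if we were claiming that AP-1 has no role in sorting. But the simulator needs the summed signal, including surface and endosomal light, and we have measured exactly that.

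Adaptation in the knockout falls away for a similar reason. An acute depletion might behave differently, but we are simulating this line, and its knockout is already validated. Cycloheximide could affect trafficking too, yet it belongs to the conditions being simulated.

Could the measurement be hiding a difference? Imaging every minute samples a thirteen-minute decay well. Bleaching is corrected, and residual error would have to cancel a real effect across the rise, peak and tail, which seems unlikely. Treating 120 cells as independent replicates could make the interval look too narrow, although four separate experiments give us the means to avoid that.

I would give the knockout the same parameters as the parental line, using one pooled fit with a decay constant of about 13.1 minutes, and move on to the simulator without further experiments. My only check would be that the interval reflects variation between experiments. I am very confident in this for the masked signal under these conditions.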